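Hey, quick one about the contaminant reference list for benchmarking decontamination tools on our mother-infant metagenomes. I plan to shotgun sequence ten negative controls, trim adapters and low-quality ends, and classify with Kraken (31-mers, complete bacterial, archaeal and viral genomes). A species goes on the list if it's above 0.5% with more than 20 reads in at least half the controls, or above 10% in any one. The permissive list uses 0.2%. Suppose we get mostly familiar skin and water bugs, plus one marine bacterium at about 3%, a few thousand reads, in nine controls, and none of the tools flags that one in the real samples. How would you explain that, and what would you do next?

A marine organism could be a real reagent contaminant, or stand in for a relative missing from the database. However, Kraken needs only a matching 31-mer to assign a read, and these thresholds count reads without asking where they fall in the genome. One short shared sequence could therefore supply thousands of hits, and would recur in every control containing its source.

That is quite plausible here. The workflow has no host removal and the database has no human genome, so human reads can match repeats or stray human sequence in a bacterial assembly. Residual adapter, vector or low-complexity sequence can do likewise. The tools' silence fits this explanation, although a true contaminant could also be too dilute to flag in the real samples.

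The likeliest reading is a false classification, which would unfairly count as a miss for every tool. Align the assigned reads to that genome before listing it. Roughly 3,000 reads of 150 bases should scatter across about a tenth of a 4 Mb genome, whereas an artefact will pile onto a few loci. BLAST any piles, then reclassify with human and vector sequences included and low-complexity regions masked. Require coverage breadth for both lists, and retain this species only if its reads match closely across the genome.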